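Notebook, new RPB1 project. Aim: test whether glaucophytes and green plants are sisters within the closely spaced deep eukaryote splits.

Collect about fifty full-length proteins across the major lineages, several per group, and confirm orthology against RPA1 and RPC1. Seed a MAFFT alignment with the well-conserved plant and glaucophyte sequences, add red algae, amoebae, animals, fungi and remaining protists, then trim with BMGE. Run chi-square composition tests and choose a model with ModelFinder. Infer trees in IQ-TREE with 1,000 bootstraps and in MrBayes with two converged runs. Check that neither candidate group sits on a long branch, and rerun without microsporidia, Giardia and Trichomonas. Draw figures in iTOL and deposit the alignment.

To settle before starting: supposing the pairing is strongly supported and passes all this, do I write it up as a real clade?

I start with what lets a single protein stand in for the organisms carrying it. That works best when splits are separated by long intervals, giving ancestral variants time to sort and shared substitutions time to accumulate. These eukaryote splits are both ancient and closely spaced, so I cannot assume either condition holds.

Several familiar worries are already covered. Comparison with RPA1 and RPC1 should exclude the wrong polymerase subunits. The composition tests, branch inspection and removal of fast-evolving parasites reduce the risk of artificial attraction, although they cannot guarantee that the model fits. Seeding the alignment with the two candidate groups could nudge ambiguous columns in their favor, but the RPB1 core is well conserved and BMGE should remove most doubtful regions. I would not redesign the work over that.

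What would I see if plants and glaucophytes were not sisters, but simply the two best-conserved groups? Their faster relatives could attract each other, leaving these two together through retained ancestral residues. I would see a compact pair on short branches, with high bootstraps, converged runs and ordinary composition. It could survive removal of the parasites, because moderately fast lineages would remain. I would then read the short branches as proof of safety, when slow evolution had produced the grouping.

So I would not claim a clade on these checks. I would first rank divergence without the tree, counting each sequence's unique substitutions at otherwise invariant columns. I would drop the most divergent and recount for about four rounds, ending with one slow representative per lineage. If the candidates consistently rank slowest, especially with the next slowest lineage as their sister, I would report the pairing as indistinguishable from artifact. If it cuts across that ranking, I would accept it, though only provisionally, since one gene can differ from the organisms' history.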